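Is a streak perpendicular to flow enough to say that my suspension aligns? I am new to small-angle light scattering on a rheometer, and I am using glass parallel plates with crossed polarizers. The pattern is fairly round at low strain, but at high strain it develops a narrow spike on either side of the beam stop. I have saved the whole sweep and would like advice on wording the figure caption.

For now, your caption should say that the streak's origin is undetermined. The fixture or optical path can draw the same spikes, crossed polarizers notwithstanding. Strain dependence does not settle it either, because the plate travels farther and the sample's birefringence changes.

Go back and image the empty plates with identical beam position, polarizers, exposure, and gain. Above all, rotate the bottom plate and repeat at several angles, ideally doing the top plate too. The glass may look clean at one angle and streak at the next, which is also why subtracting one background is unreliable.

Should spikes show up, clean the optics or move to clear glass and repeat the sweep. Cover leftover artifacts with sectors sized from the blanks, and omit those same pixels from every azimuthal profile. Your caption should then list the artifact, the control, and the sectors.

Real streaks exist, so do not mask automatically. If yours is missing from all blanks, returns after cleaning and reloading, and tracks deformation reproducibly, it supports oriented micron-scale structure. Particle alignment takes separate evidence, such as birefringence.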